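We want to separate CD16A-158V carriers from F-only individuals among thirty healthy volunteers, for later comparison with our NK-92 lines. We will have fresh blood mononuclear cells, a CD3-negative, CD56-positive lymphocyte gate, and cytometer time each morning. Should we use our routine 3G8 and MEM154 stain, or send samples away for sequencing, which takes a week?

**Best answer:** People often fret about CD16 on monocytes and neutrophils, but your gate excludes them.

You would be calling F from a missing signal, and that can mislead when a test meets weaker responders than it was developed for. A guidance protein dose that steers one neuronal population, for example, can leave another apparently unresponsive until it is raised. Likewise, MEM154 can stain 158V NK-92 transfectants faintly, probably because their receptor density is low.

But you are typing primary NK cells, the receptor-rich cells on which this stain works. The NK-92 lines aren't being typed.

Use the routine stain. Within your gate, confirm CD16 with 3G8, then score strong MEM154 staining as a V carrier and weak staining as F-only.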